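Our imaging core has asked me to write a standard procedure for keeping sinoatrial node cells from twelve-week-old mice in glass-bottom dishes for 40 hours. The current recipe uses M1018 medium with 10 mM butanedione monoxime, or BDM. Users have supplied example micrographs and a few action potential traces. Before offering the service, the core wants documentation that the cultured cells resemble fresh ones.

The customary route is to keep BDM and display a good cultured cell beside a fresh one, but even a deteriorating culture passes that test. By 40 hours, BDM cultures lose length and spindle fraction like unsupplemented ones, leaving just a few photogenic cells.

I will build the procedure around 20 µM (S)-nitro-blebbistatin, which protects both. Unmodified blebbistatin at approximately 6.5 µM keeps length with a modest loss of spindles, and its autofluorescence would trouble our FRET users. The evidence is limited and inconsistent across labs, so I need to validate the choice here.

1. I will split every isolation four ways, covering the three supplements and no supplement.
2. I will plate on laminin with 10% serum and the assigned drug. After four hours at 37°C, I will replace this with serum-free medium containing the same drug and any vector.
3. At 0 and 40 hours, I will capture wide fields at random stage coordinates, logging cells per field to detect detachment.
4. I will compute spindle percentage as 100 × elongated cells / all cells. Rounded cells must enter the total, or the deterioration disappears from the result.
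5. I will report midline length alongside that percentage, specify whether lengths include rounded cells, and start both axes at zero.
6. I will use about three initial isolations to estimate variability, then size the validation to detect a decline in BDM.
7. After washing out the drug, I will compare firing rate, maximum diastolic potential, action potential amplitude and membrane HCN4 staining with fresh cells. If transgenic cAMP reporter mice are available, I will add isoproterenol dose responses. I expect these to stay similar with (S)-nitro-blebbistatin.

The document will claim neither strict equivalence to fresh cells nor preservation past 40 hours. Users who only need a few cells to patch may still manage with BDM.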